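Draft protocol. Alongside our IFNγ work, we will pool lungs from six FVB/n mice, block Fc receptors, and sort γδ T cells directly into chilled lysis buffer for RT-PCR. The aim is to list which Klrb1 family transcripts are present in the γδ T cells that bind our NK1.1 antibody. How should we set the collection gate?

Comments. RNA decay after sorting is little concern, because the cells are lysed on arrival.

Selecting by one marker can misattribute results when unexpected populations share it. Triadin PCR in mouse heart, for example, counts a second RNA as the long transcript because their final exons match. Likewise, NK1.1 favours IL-17-biased cells in FVB/n, reversing its C57BL/6J association, so enriching IFNγ producers would call for CD27.

Your question, however, concerns antibody-binding cells, and each belongs in the sample whichever cytokine it makes. Use the ordinary gate.

1. Select live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes.
2. Set the NK1.1 boundary with a fluorescence-minus-one control.
3. Collect all NK1.1⁺ cells and proceed to RT-PCR.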